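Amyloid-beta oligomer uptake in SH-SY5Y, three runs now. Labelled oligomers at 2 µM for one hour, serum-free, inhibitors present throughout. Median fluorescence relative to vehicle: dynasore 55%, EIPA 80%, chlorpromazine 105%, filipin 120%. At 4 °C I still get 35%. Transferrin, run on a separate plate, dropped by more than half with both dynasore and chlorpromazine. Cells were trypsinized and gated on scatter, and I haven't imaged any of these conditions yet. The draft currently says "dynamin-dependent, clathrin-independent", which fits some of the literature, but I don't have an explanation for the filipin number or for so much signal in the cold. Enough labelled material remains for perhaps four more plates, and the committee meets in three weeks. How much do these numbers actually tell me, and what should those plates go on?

Your numbers support "reduced by dynasore but not by chlorpromazine at 2 µM oligomer", and I'd put that in the draft. Dynasore also affects membrane cholesterol and actin independently of dynamin. Transferrin shows chlorpromazine is active, but a partial block without oligomers doesn't exclude clathrin. Chlorpromazine and oligomers both disturb membranes, so together they might cause leakage that hides inhibition, even if each is tolerated alone. That's only a possibility here, but easy to check.

The cold signal is most likely surface oligomer that survives trypsin, so you are measuring binding plus uptake. If that background is constant, uptake is really about 30% of vehicle with dynasore and 70% with EIPA, making macropinocytosis worth keeping in mind. Filipin could increase binding or make membranes leaky, which scatter gating can miss. Check that its rise appears in all three runs before explaining it.

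I'd spend the plates this way:

1. Use the first for confocal imaging of vehicle, cold, dynasore, chlorpromazine and filipin, with a membrane marker and viability dye. Score the dye-positive fraction during uptake, with and without oligomers. A bright rim means surface binding, internal puncta mean uptake, and diffuse signal in dye-positive cells means damage. In spare wells, test an acid wash or, for a green label, about 0.2% trypan blue quenching, and keep whichever removes the cold signal best.
2. Use the other three for independent flow repeats with that correction and live/dead gating. Compare dynamin K44A with wild type, and clathrin heavy chain siRNA with control siRNA at about 72 hours. Include vehicle, dynasore, EIPA, matched cold controls and transferrin in every run, and keep oligomer preparation identical. If chlorpromazine added damage, retest it at lower oligomer doses where it adds none and under about 5% of cells are dye-positive.

Start optimising transfection now using transferrin, which costs no oligomer. Reduced uptake with K44A but not with verified clathrin knockdown would justify your original wording. If transfection isn't working within ten days, repeat the corrected drug panel instead and present the genetics as planned work.

Drop filipin if it damages the cells even with less oligomer, and if neither surface correction works, quantify internal puncta by imaging. Small imaging chambers will stretch your material, and a cell-free well will show whether oligomers are simply settling and sticking.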